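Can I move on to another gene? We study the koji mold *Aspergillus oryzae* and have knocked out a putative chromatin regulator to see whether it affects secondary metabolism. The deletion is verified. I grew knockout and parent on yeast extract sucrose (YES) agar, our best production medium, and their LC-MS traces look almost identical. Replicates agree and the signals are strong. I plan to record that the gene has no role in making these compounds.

Try a leaner medium before you drop it. Strong, reproducible peaks tell you that the knockout can make these compounds on YES, but a medium that encourages abundant production can also let a pathway run without its usual regulator. More replicates on YES would never reveal that.

The example to remember is LaeA in *Aspergillus niger*. YES bypasses the need for it in making asperrubrol, atromentin and JBIR86, whereas Czapek yeast autolysate (CYA) agar exposes that need. Anyone limited to one medium for that comparison should therefore pick CYA. The mechanism is unknown and evidence in other species is thin, so treat this as a possibility to test for your gene.

Inoculate both strains on CYA and YES in one batch, harvest them at the same age, and extract equal numbers of plugs. On each agar, first check which compounds the parent makes, then look for losses, increases and new peaks in the knockout. Verify any difference with an independent deletion. If the profiles still match, record "no detectable effect on these two media" and move on.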